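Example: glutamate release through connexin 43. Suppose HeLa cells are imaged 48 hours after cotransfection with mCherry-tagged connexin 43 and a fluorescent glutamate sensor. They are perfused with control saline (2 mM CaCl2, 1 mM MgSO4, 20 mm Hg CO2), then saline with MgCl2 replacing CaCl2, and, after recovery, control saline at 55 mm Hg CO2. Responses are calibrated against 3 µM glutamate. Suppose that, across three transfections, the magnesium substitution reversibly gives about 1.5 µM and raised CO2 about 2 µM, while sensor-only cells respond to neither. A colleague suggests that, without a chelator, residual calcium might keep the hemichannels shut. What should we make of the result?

Your colleague is right that leaving out calcium does not remove it all. Salts, water, tubing and the cells themselves typically leave roughly micromolar to tens of micromolar levels. However, holding connexin 43 shut generally takes hundreds of micromolar or more, and you have dropped from 2 mM. The substitution also raises magnesium to about 3 mM, and magnesium inhibits hemichannels, though more weakly than calcium. Both effects would reduce release. They could explain a missing response, but you saw a reversible one, so any remaining block was incomplete.

I would also ask whether the solutions could create a signal themselves. Low calcium can loosen cell attachment or activate endogenous pathways, while CO2 and its accompanying buffer can alter pH and hence sensor fluorescence. To explain your result, these effects would have to rival a substantial fraction of the 3 µM standard. Yet sensor-only cells meet the same salts, gas and perfusion switches and show nothing. Damage from transfection or the tagged protein would also be a poor explanation for release that switches off when calcium returns.

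I would take the result as good evidence of connexin 43-dependent glutamate release, most simply through hemichannels opened by either low calcium or raised CO2. You do not need a chelator to support that. Adding EGTA might enlarge the first response, so treat 1.5 and 2 µM as local concentrations under these conditions, without reading them as maximal permeability or as proof that CO2 is the stronger opener.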